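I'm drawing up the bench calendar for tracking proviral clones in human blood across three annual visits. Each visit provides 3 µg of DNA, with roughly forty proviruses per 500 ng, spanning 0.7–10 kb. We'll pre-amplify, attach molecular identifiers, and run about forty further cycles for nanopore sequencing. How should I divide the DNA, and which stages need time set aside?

Your calendar depends on a prediction about fast and slow competitors over many repetitions. People often make it by compounding plausible rates. But plausible is not measured, the error grows with every repetition, and periodically resetting the conditions may change the outcome altogether.

For your samples, that arithmetic would say that short proviruses bury the long ones by thousands to one. You would book days for size separation and lose copies doing it, so that persistent clones could seem to vanish between visits.

Give that time to splitting the PCR. Four rounds of ten cycles produce enough for ligation and retain your whole size range, probably because long templates benefit from renewed reagents and the removal of primer artifacts.

Set aside a little of each visit's DNA for limiting dilution, and divide the rest into six independent reactions of just under 500 ng. After tagging, book four runs of a little over two hours each, since every cycle includes ten minutes at 65°C. Follow each with a 1.0× bead cleanup and a 30 µl elution, taking 10 µl into fresh mix for the next. Two days should cover the rounds and a gel. Schedule fractionation only if comparison with a small limiting-dilution set shows that long products are being lost.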